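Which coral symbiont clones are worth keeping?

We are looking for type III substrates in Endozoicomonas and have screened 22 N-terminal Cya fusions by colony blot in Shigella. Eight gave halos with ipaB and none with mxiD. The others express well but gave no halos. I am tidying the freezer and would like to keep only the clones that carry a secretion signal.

Keep them all until you have tested the fourteen without halos in liquid, where secretion missed on plates often shows up. Blot cells and concentrated medium from both strains, checking each clone for lysis and working secretion.

Score the exported share, since a faint band from a hugely abundant fusion proves little. Scale the unsaturated medium signal to the culture volume in the cell lane, then divide it by the sum of that scaled signal and the cell signal. Count clear, ipaB-only export, judged against known secreted and non-secreted fusions.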